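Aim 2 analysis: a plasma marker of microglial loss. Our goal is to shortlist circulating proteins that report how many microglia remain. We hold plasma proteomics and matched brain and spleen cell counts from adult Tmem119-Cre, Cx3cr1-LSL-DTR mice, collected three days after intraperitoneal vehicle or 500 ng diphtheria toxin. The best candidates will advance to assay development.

Ranking proteins against microglial counts alone could select markers of lung macrophage loss. Both drivers are active in lung interstitial macrophages, which this cross loses at approximately tenfold lower doses than microglia. Before ranking, we will screen driver expression across organs, then collect plasma, brain, lung and other candidate tissues 1, 3 and 7 days after 0, 50, 150 or 500 ng. Absolute counts will establish when each population falls. Proteins that shift while interstitial macrophages are depleted and microglia remain intact will not advance as specific markers of microglial loss.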